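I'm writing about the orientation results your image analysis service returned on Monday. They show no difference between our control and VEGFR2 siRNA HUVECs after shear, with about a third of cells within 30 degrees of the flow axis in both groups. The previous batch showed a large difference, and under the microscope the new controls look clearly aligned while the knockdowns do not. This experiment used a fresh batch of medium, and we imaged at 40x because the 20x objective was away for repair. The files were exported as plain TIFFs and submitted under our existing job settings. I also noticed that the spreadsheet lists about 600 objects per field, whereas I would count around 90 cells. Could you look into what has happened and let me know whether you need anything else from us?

The likeliest cause is that the 20x job settings split your 40x cells into fragments, as plain TIFFs often lose their scale. That would explain 600 objects from 90 cells, and a third within 30 degrees is what random orientations give. Please set Monday's results aside. The medium is unlikely to be responsible, since you can still see the difference.

To confirm this, please send us:

1. The pixel sizes for both objectives, and the original microscope files if available.
2. Both job numbers and the flow direction in the new images.
3. One field per group with your manual count.

We'll check the outlines, rescale the settings and compare against your counts before rerunning both groups. You shouldn't need to reimage, but keep the slides until then.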